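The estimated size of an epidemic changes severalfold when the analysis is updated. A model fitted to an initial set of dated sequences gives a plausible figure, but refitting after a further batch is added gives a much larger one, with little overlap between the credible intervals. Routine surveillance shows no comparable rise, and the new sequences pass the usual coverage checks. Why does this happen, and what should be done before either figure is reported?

Most likely, the new batch was sampled differently and the model has read that as a larger epidemic. Size is inferred from branching patterns and sampling assumptions, and credible intervals don't allow for those assumptions being wrong. Coverage checks test none of this.

The causes worth checking, likeliest first, are these:

- Sampling changed. A birth-death model with constant sampling can mistake extra sequencing for growth, while an initial set drawn from linked cases makes a coalescent estimate too small. Let sampling vary through time and thin the contact-traced clusters.
- The batch includes separate introductions or another population, so its diversity reflects transmission elsewhere. Add background sequences, then analyse local clades separately or use a structured model.
- Dates or sequences contain errors. Wrong dates, contamination, misalignment or a different consensus pipeline can distort branches despite excellent depth. Verify dates, process both batches identically and mask problem sites.
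- Size is poorly identified or the chains haven't converged. Size trades off against sampling proportion, clock rate and infectious period. Constrain these with external data, and require independent chains to agree, with effective sample sizes above 200.

The quickest test is a maximum likelihood tree with background sequences, plus a root-to-tip plot, both coloured by batch. Separate clades suggest introductions, while long terminal branches or outliers suggest data errors. If the batches intermingle, plot sequences per reported case by week to reveal a sampling change.

Next, confirm that the settings matched, then fit each batch alone and several subsamples balanced by time and place. Vary the priors and run without sequence data to see how much they dictate. Check also that both figures describe the same quantity at the same date.

Hold both figures until the difference is explained. Flat surveillance argues against a real surge if testing was steady, but the first estimate could still be too low. If the instability persists, report the range across analyses and say that these data don't determine size reliably.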